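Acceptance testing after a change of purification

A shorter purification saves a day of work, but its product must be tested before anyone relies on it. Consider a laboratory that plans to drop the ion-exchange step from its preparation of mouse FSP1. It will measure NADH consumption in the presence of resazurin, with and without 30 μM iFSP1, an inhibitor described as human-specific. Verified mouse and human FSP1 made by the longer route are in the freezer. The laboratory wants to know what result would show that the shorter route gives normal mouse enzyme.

Normal mouse enzyme is inhibited in this test. With purified FSP1 in the NADH/resazurin assay, iFSP1 has an IC50 of roughly 13 μM against the mouse protein and 0.3 μM against the human protein. A dose of 30 μM therefore inhibits both substantially, and a rule requiring mouse FSP1 to resist it would discard good material. The proper standard is a dose-response curve for each species, measured alongside the new preparation.

1. Prepare 375 mM NaCl, 100 mM sodium phosphate, pH 7.0. Dilute the new and the verified mouse proteins to 3 μM each, and the verified human protein to 0.3 μM.
2. Preincubate each for 10 minutes with an iFSP1 dilution series that brackets both IC50 values. Include a 0.1% DMSO control, and match the solvent across wells.
3. Add NADH to 500 μM. Read absorbance at 340 nm every 15 seconds at room temperature, shaking at 300 rpm.
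4. When the signal is stable, start the reaction with 200 μM resazurin.
5. Take the slope of the first 10 readings and divide it by the slope for the same protein in DMSO.
6. Fit this response against log inhibitor concentration across three independent runs.

Why the purified mouse enzyme is inhibited, when iFSP1 at 10 μM is selective in cells, is unsettled. Nonspecific inhibition or interference with the assay at high doses is possible, and the tenfold higher concentration of mouse enzyme could exaggerate the gap between species. Whatever the cause, the reference curves show how sound protein behaves under the laboratory's own conditions.

The laboratory should expect its new preparation to lose much of its activity at 30 μM, and should pass it on this test when its curve follows the verified mouse curve within the variation between runs.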